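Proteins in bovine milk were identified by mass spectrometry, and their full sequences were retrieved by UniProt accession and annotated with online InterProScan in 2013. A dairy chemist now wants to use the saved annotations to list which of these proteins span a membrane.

A helix is reported only if a predictor finds it and that result is delivered. Around 2013, exact UniProt matches could lose the second condition, probably because they received stored results excluding licensed predictors. Sequences retrieved by accession are exact matches, so their blanks cannot establish solubility. It follows that you should run TMHMM directly or bypass recognition. Disable lookup, or conservatively replace one residue in a copy, outside terminal, hydrophobic and catalytic regions. Since this mechanism is inferred, submit a known membrane protein unchanged and edited. Helices exclusive to the edited version confirm the omission.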